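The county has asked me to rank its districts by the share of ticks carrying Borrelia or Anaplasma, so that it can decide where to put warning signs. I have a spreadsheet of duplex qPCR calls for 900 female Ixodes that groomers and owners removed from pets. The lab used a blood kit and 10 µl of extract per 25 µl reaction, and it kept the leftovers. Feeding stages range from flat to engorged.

Ticks taken off animals can give inhibitory extracts, even when flat and kit-purified. A target then disappears outright rather than amplifying late, so hidden false negatives could reorder my districts. Since this is not seen in every lab, I will have ours spike both targets into reactions from 40–50 negatives, spanning hosts and feeding stages, at 2, 5 and 10 µl. We will count failures per target and choose a volume with none, probably 2 µl per 25 µl. I will rank districts only after every negative is retested at that volume.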